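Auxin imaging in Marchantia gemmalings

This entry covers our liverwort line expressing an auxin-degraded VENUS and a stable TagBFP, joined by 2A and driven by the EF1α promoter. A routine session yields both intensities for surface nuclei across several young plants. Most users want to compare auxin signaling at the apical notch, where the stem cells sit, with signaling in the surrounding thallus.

1. Grow a matching nondegradable line and confirm expression at the notch. Ratios can vary without hormone-driven degradation: degron-free pRPS5a VENUS-2A-TagBFP dips at the center of Arabidopsis inflorescence meristems, mimicking stem-cell signaling. That finding covers one design in one tissue, so Marchantia needs its own baseline.

2. Image both lines identically and align on the notch, so positions correspond. Calculate R = VENUS/TagBFP within one layer.

3. Scale each control to its surrounding-thallus median, then average plants in bins that resolve the notch. Show this baseline, B(x), beside the sensor to expose shared patterns.

4. Where B(x) is uneven, use R/B(x). Treat this as provisional, because it assumes a common multiplicative bias and is unvalidated.

5. Compute raw notch/thallus ratios per plant, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only a quotient convincingly below one supports stronger notch signaling. Without controls, leave any dip uninterpreted.

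6. Verify that auxin lowers only the sensor ratio, and seek independent evidence, since artifact and real signal can coincide.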